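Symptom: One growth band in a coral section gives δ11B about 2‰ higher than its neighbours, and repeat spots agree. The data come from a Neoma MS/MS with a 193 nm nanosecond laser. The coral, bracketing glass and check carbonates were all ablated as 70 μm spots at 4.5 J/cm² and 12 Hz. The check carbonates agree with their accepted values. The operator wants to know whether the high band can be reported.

Diagnosis: This instrument can give falsely high carbonate δ11B when the sample is ablated with a wider beam than the bracketing glass. Here every spot was 70 μm, with the same fluence and repetition rate, so that cause is absent. The check carbonates also support the calibration.

Action: Keep the usual reduction, normalising each coral ratio to the mean of the glass measurements on either side. Average the replicates within each band, propagate their uncertainties, and report the difference as a feature of the coral. No rerun or beam correction is needed.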